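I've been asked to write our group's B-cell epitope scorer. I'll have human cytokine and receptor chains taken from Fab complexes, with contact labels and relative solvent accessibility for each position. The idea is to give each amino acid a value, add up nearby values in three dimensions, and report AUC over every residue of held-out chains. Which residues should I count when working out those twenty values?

My instinct is to count only the surface, but that lowers this AUC. With propensities alone, I'd lose little at a 1% accessibility cutoff, a few hundredths at 5% and almost a tenth at 10%. So my background must be every non-epitope residue, core included.

I'll split by homology and calculate log(epitope frequency/background frequency) within each training fold. Each position gets the sum over Cα neighbours within 22 Å, weighted from 1 at the centre down to 0.2 at the edge, without sequence smoothing. Then I'll subtract the neighbour count in the side-chain half-sphere, tuning its radius and weight. That should add around 0.01. It wouldn't fully rescue a filtered table.

Is keeping the core sure to work? No. Its advantage is established for this sort of score, structure and metric, but some glycoproteins still come out below chance. Nor can I promise better precision among the top few residues, where the benefit is unsettled. My assignment is all-residue AUC, so I'm building the table unfiltered.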